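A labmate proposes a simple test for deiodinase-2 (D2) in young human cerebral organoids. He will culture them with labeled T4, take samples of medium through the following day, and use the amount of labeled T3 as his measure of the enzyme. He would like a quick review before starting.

Following T3 in the medium is customary, but it can make D2 look absent when it is there. Day-20 organoids from one male iPSC protocol release none detectably, yet their sonicates form T3. At other ages or with other protocols, medium needs checking against a sonicate before it is trusted. He should sonicate age-matched organoids, supply freshly purified labeled T4 and dithiothreitol, and quantify T3 above tissue-free blanks, per milligram of protein per hour. Since disruption changes the enzyme's surroundings, he should report capacity and make no claim about production in living cells.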